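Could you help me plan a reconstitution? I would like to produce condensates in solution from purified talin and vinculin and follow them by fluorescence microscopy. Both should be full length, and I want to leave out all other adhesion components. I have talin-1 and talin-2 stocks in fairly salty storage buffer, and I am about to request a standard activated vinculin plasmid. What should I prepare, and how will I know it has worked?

Check that plasmid first, because "activated" often means N773A/E775A alone. That version releases only one of the two contacts clamping vinculin shut, so it will not draw closed talin into droplets.

1. Build full-length human vinculin that pairs N773A/E775A with K944Q/R945Q/K1061Q to release the second contact too. This choice matters most, and the talin-binding fragment D1 cannot replace it.
2. Take your talin-2, with its dimerisation domain, since talin-1 droplets are smaller.
3. Combine the proteins before diluting into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM each of MgCl2, EGTA and DTT, 0.2 mM ATP, 0.25% methylcellulose (4000 cP) and an oxygen scavenger. Reduce the added KCl to offset your salty stocks.
4. Start with a 1:1 series spanning 1–6 µM, leave it for an hour at room temperature, and choose a concentration from the total droplet volume.
5. Confirm fusion and photobleaching recovery in samples of matched age. Wild-type vinculin should give no droplets.

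The need for both sets of mutations is known only for low-salt, crowded conditions, so retest it if you change buffer.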